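FALCON-Phase is meant to separate a genome assembly into its parental copies. It drops sequence ends that fail to align, probably just where those copies differ most, and so understates their divergence.

Magnetic amine particles collect fluorinated pollutants from milk extracts. A fat-removing acetone rinse can also release the pollutants, probably by disrupting hydrophobic attraction, so the later eluate reads low.

Each procedure sets aside a fraction rich in the thing being sought.

Exercise.

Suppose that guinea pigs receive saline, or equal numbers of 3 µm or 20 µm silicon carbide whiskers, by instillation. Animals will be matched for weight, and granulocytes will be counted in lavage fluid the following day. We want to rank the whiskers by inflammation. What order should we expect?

Solution. Only a recovered fraction is counted, and such readings fall whenever the target shifts into the remainder. The lung here matches the dropped ends and the acetone. Long whiskers should inflame more, yet congestion might retain their granulocytes. Their count could therefore be higher, similar or lower, and a low one could wrongly clear them.

Long mineral fibres in mice can be misranked by lavage even at one day, possibly through such retention. To check this system, dose additional animals identically and fix their lungs, unlavaged, at the same time. Score every lobe on coded slides. Accept an order supported by both readouts, and treat modest counts beside severe lesions as probable underestimates.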